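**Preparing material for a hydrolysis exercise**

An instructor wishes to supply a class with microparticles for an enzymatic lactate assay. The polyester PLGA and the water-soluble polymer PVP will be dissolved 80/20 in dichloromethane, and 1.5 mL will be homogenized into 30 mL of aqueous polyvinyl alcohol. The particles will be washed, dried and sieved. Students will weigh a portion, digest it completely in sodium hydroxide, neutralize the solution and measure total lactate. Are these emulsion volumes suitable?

A hurried reviewer might reject these volumes and so double the number of batches for no benefit. The objection would come from a real effect. In single emulsions of 80/20 PLGA/PVP in dichloromethane, pore width depends on the volume of polymer solution relative to the bath. Pores are submicron at 1% v/v, micron-scale at 2–2.5%, and small or absent from 3%. Anyone needing micron-scale pores should work at 2–2.5%, and the instructor's ratio is 5%.

These particles, however, will be digested completely before anything is measured. Once all the polyester has been hydrolysed, the lactate released depends on the amount and composition of that polyester. The earlier presence of holes has no bearing on the total. Portions are taken by weight, so differences in bulk density do not matter either.

The ratio can therefore be chosen in the ordinary way, for particle size and yield. The instructor should keep 1.5 mL per 30 mL bath and prepare enough powder for the class.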